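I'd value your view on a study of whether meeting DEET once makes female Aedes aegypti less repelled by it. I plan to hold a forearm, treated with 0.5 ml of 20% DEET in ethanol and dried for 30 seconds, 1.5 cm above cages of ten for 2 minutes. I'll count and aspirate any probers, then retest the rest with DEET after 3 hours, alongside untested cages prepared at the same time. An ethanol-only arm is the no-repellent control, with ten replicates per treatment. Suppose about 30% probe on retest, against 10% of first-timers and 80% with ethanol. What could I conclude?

Removing the first-round probers makes the retested mosquitoes a selected group, so selection is the first concern. However, it removes the females least deterred by DEET. If sensitivity were a fixed trait, the remainder should probe at below 10%, and if probing were random, they should probe at about 10%. Neither gives 30%. Selection is modest, at about one female per cage, and works against the observed increase.

A second possibility is that the females simply become keener to feed, through elapsed time or their earlier encounter with an arm. The cages prepared in parallel account for age, hunger and time of day. They do not account for earlier host cues or disturbance by the aspirator, but these would have to triple probing through DEET three hours after a two-minute encounter. Arousal from brief host cues generally fades much sooner, so this is a less likely explanation. Presenting DEET without an arm at the first exposure would separate the two.

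The supported conclusion is that one encounter with a DEET-treated arm leaves previously repelled females less repelled three hours later, most plausibly because of the DEET exposure itself. Against 80% probing with ethanol, protection falls from about 88% to about 63%, so DEET still deters most of them. The change occurs within individuals and is not evidence of inherited resistance. The experiment does not distinguish reduced sensory responsiveness from habituation or other learning, or show how long the effect lasts.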